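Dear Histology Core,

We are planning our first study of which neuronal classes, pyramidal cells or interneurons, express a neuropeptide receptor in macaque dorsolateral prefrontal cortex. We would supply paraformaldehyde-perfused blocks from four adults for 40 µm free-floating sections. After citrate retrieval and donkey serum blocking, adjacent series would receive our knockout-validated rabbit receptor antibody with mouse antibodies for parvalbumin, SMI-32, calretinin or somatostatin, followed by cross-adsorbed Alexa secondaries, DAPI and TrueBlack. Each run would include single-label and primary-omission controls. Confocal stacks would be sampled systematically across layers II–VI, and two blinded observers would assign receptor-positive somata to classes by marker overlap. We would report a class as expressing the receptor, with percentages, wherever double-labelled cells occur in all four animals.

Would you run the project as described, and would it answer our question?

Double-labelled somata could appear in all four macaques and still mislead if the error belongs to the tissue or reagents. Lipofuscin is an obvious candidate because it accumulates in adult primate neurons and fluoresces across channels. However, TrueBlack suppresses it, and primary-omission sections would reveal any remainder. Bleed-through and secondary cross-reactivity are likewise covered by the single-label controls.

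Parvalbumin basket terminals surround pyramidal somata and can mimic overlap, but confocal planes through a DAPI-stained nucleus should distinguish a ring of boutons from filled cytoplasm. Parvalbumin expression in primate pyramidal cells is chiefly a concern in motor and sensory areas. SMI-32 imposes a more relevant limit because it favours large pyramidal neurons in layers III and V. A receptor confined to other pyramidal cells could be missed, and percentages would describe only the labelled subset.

The reverse question matters more for a rule based on positive cells: does SMI-32 label anything besides pyramidal neurons? Reasoning only makes that a possibility. There is limited experimental evidence with this antibody in macaque prefrontal cortex that some large multipolar cells, probably interneurons, also stain, although their frequency is uncertain.

Suppose the receptor occurs only in interneurons. The observers would see scattered receptor-positive cells overlapping the interneuron markers, plus a few large ones overlapping SMI-32, while most SMI-32 cells remained receptor-negative. The controls would be clean because the labelling is real, and the pattern could recur in every animal. It would be written up as expression in interneurons and a small pyramidal subset, although no pyramidal cell carried the receptor.

The project therefore needs two changes. Add a series from each animal pairing the receptor with CaMKIIα under the same protocol, which also covers pyramidal cells that SMI-32 misses. Then trace each SMI-32 double-labelled cell for a pyramidal soma and a dominant apical dendrite pointing toward the pia. Claim pyramidal expression only when both checks support it.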